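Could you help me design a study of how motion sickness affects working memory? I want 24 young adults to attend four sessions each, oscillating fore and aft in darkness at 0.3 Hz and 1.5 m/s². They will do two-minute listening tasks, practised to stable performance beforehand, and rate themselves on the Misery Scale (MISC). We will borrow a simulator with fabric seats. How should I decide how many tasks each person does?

Most people would ask about learning across sessions, but your advance practice deals with that.

The harder matter is that each extra task takes someone closer to an outcome you don't want, with only a severity ranking to tell you how close. Such rankings give the order of events without their timing, and a slow passage through the early stages promises nothing about the later ones. You could easily see mild nausea, MISC 6, after a long steady spell and allow one more task. You would be overestimating the time left, at the expense of your volunteer and the borrowed upholstery.

With this motion, people can go from 6 to retching or vomiting inside half a minute, even after a plateau. The reason is unknown and the evidence is thin, but allow for it in about one person in four over repeated visits.

So let the number of tasks vary, and first settle whether vomiting is acceptable. If it isn't, stop at the first rating of 5 or higher, or at 4 if avoidance matters more than data, remembering that neither is proven protection. Tell people to interrupt a task the moment their rating changes. If you need scores up to the onset of nausea, stop at 6, even mid-task, and base the consent form, seat covers and cleaning time on vomiting in up to 25% of sessions.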